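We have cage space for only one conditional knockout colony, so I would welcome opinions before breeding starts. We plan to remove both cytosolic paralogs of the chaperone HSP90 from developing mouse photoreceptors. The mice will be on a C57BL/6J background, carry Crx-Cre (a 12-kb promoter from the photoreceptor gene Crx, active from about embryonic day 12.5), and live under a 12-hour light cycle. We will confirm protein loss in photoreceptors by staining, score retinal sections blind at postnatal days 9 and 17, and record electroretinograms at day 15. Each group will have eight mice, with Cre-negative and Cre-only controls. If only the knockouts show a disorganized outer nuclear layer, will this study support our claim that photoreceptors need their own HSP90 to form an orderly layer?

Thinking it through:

The words "their own" require that neighboring cells keep their HSP90, and staining for loss in photoreceptors does not establish that. Crx is also expressed in bipolar cells and at lower levels in pigment epithelium, and a promoter transgene may fire briefly in progenitors. Because deletion is permanent, that could remove HSP90 from Müller glia too. These make up about 3% of retinal cells, against roughly 75% for photoreceptors, so each supports about 25 photoreceptors while helping form the outer limiting membrane. Losing patches totaling just 1% of retinal cells could therefore buckle the layer. Neither control would reveal this, since neither deletes the genes.

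Timing matters as well. Cytosolic HSP90 is essential for cell survival, and if its half-life is a day or two, about a tenth or less remains a week after deletion. Rod production peaks around birth, so many rods could be dying before day 9, and cones earlier still. A layer that began normally and collapsed could then look like one that never organized. The day 15 electroretinogram would be poor either way.

Cre toxicity is covered by the Cre-only mice, and ordinary lighting should do little to pigmented animals whose eyes open around day 13. The background is also reassuring, because the rd8 mutation that disrupts layering belongs to C57BL/6N. Eight mice per group is enough for a large effect, since even six affected against none gives a p value below 0.01.

We can be fairly confident that this result alone would not support the claim, although how far this driver strays is uncertain. Before committing the colony, we should cross it to a Cre reporter and proceed only if progenitors, Müller glia and pigment epithelium are essentially spared. We should then add sections at birth and around day 5, stained for cell death, to see whether living photoreceptors become misplaced first. If death comes first, the claim should be about survival.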